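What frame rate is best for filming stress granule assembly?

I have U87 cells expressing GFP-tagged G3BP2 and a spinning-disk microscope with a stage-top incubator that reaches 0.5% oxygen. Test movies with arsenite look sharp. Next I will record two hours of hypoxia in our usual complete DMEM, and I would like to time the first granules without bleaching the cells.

A frame every few minutes is a reasonable start, but check your DMEM first. Many versions contain 1 mM sodium pyruvate, which can keep hypoxic granules from appearing even when arsenite works. About an hour before lowering oxygen, rinse into high-glucose DMEM with glutamine and no pyruvate, keeping your serum. Two hours may then be enough for most cells to respond. The evidence is sparse, so film your usual medium alongside the replacement with and without 1 mM pyruvate, under both low and normal oxygen.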